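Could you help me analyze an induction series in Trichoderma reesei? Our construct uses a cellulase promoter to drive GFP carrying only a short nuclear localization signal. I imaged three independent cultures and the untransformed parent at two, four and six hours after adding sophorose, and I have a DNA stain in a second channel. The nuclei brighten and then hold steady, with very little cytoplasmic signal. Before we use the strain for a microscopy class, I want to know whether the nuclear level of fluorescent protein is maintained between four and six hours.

You can answer this from the images you have, using ordinary intensity measurements.

Persistent nuclear fluorescence is misleading when GFP stands in for an attached transcription factor. The factor may be destroyed while the tag survives and apparently remains in the nucleus. A claim about that factor needs a Western blot from matching time points to distinguish the fusion from released GFP. Your construct has no such partner, and fluorescent GFP is the very thing you want to measure. Its durability simply helps your class.

Here is the plan.

1. Confirm that laser power, gain, exposure and objective were the same throughout. Check for saturation, which could produce a false plateau.
2. Outline nuclei in the DNA channel so that dim nuclei are counted as readily as bright ones. Use the same focus criteria and comparable regions of the hyphae at each time.
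3. Measure integrated green intensity in each nucleus. Subtract its area multiplied by the mean nuclear pixel intensity in the parent at that time point.
4. If you imaged the same fields repeatedly, correct for bleaching using a control given the same exposures in quick succession. Fresh fields usually make this unnecessary.
5. Take the median for each culture at each time. Your sample size is three cultures, however many nuclei you measured.
6. Divide each culture's six-hour value by its four-hour value. Show all three ratios with their uncertainty, and compare them with the amount of dimming your class could tolerate.

If the ratios lie close to one, report that the nuclear level of fluorescent GFP is maintained over that interval. The two-hour point belongs to the rising phase, when the signal lags synthesis because GFP needs roughly half an hour to mature.

You can then schedule the practical between four and six hours after induction, after checking that the nuclei are easy to see on the teaching microscopes.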